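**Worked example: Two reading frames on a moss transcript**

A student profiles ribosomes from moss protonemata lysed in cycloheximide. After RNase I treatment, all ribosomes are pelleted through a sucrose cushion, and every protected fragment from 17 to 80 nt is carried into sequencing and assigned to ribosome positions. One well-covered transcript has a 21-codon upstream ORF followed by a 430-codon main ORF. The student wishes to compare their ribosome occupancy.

The standard calculation divides one ORF's ribosome counts per codon by the other's, and it can understate a short upstream ORF when only 27–36 nt fragments are kept. That range excludes ribosome pairs and the 21–25 nt vacant-A-site footprints that may gather near start codons. Such enrichment is inconsistent between laboratories, and plotting reads by length will show whether it occurs locally. Here, however, the 17–80 nt range retains all these fragments. The student should simply calculate (upstream count ÷ 21) ÷ (main count ÷ 430) and report it without adjustment.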